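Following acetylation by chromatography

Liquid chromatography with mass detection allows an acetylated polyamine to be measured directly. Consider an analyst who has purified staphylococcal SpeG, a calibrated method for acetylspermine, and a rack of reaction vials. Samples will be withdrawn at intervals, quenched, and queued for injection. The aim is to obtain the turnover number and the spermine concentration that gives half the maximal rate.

Put spermine in every solution used to dilute the enzyme, and add acetyl-CoA last. SpeG binds polyamine at an allosteric site between its subunits, which may prime it for catalysis. Starting the vials with enzyme diluted in plain buffer can understate catalytic efficiency roughly a thousandfold and produce a sigmoidal curve, however accurate the detector.

Keep the stock in 4 mM spermine and prepare a 40× working solution in 0.4 mM. Dilute this twentyfold into twice each test concentration, and pre-incubate until further waiting no longer changes the rate. Start with an equal volume of 2 mM acetyl-CoA, and quench by about 10% conversion. Include the 10 µM spermine carried over when calculating each final concentration, S.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where K is the half-saturating concentration, and compare with n = 1. Divide Vmax by the monomer concentration to obtain turnover. A millimolar K or sigmoidal spermine curve warrants a handling check. How much of the gain comes from priming alone is uncertain, so include otherwise identical unprimed vials and report the mixing order.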